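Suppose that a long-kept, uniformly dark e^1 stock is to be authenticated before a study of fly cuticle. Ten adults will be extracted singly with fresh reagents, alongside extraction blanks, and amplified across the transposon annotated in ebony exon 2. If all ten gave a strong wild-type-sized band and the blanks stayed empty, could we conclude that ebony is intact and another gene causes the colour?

Stray wild-type DNA is a poor explanation for strong bands in every fly when the extraction blanks are empty. The weak point is that the argument treats one recorded lesion as the only way in which this gene could be broken.

A PCR reports on the stretch between its primers. When a stock and its annotation disagree, that stretch can be normal in length while the gene is still disabled, so failing to find the expected change says little about function.

Here the mistake would be to clear ebony. A useful mutant might be thrown away, or months spent mapping a second pigment gene that is not involved.

The conclusion therefore does not follow. Stocks of e^1 can be properly dark and still give a roughly wild-type-sized product across the annotated site. Their lesion is unresolved, and an insertion elsewhere is not excluded. Laboratories report mixed results, so each stock should be checked in this way, and a normal band means that the assay cannot genotype it.

To test which gene is responsible, cross the stock to e^11. Dark offspring would point to ebony. If the study needs PCR genotyping, adopt e^11 itself, locate its deletion of about 500 bp, and flank both breakpoints, expecting about 400 bp where wild type gives 900 bp. Authenticate its loss of function by western blot, since Ebony protein is undetectable even though the transcript can be elevated.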